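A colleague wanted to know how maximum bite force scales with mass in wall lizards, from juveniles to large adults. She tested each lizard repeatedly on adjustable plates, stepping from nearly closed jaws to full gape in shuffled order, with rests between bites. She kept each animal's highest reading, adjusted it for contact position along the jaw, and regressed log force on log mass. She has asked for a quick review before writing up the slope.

The regression is appropriate. Bite scaling can mislead when animals are tested at only one or two gapes, because the angle of greatest force may change with size, leaving some sizes further below their peak than others. Such data need an optimum estimated for each size class before they are corrected. Here, however, every lizard was tested across its gape range and contributed its own measured peak. There is no shortfall left for an angle correction to restore. She should report the slope as it stands, with its confidence interval.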